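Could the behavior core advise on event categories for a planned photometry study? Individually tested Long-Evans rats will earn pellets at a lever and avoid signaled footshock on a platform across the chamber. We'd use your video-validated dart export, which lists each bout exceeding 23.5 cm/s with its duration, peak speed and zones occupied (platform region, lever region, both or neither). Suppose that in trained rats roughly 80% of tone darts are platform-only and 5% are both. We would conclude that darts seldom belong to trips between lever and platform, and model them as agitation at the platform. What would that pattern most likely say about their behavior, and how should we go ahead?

The conclusion is about whole trips, but the export describes only the stretches during which speed exceeds 23.5 cm/s. Video validation makes tracking artifacts unlikely, and individual testing rules out identity swaps. Neither tells me that a bout begins and ends where the journey does.

So I picture a trained rat leaving the lever during the tone. It turns, starts across below threshold, then accelerates and hops onto the platform. If it passes 23.5 cm/s only after leaving the lever region, the export says platform-only, although it has just made a complete trip. A rat that bursts off the platform and slows before reaching the lever gets the same label. To score as both, it must stay above threshold from one region into the other, so 5% could easily arise even if most darts belong to trips.

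Could it really be agitation? Turning or jumping in place might cross the threshold, but a typical platform offers little room to build up speed, and the task gives rats good reason to shuttle between food and safety. Duration and peak speed won't reliably separate these readings, since either could produce a brief, fast bout. The distinction matters for photometry, because signals related to avoidance or reaching safety would be attributed to agitation and aligned partway through the movement.

I think the pattern more likely reflects the fast portions of platform arrivals or departures, though the export alone cannot establish their share. Before fixing categories, I'd place each dart within the continuous track or video, following it back to the preceding pause and forward to the next. I'd then classify it by origin and destination as a trip to the platform, a trip toward the lever, an aborted excursion or local movement, and align photometry to the start of that whole movement. Only the darts that stay local would be candidates for agitation.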